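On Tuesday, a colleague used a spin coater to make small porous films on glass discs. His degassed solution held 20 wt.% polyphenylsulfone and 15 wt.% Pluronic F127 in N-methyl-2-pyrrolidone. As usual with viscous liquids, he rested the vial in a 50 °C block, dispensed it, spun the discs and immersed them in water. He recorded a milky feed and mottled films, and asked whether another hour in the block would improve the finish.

More time in the block will not help, because warmth favours separation and this formulation has two phases from 20 °C until the solvent boils. He should gently remix it, cool the capped vial to about −16 °C, and let it recover to room temperature only. The resulting clear liquid is metastable but slow to demix, so he should spin it promptly using unheated tips and discs. Timing is poorly established. He can start with an overnight chill, lengthen it if haze persists, and monitor leftover liquid for clouding.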